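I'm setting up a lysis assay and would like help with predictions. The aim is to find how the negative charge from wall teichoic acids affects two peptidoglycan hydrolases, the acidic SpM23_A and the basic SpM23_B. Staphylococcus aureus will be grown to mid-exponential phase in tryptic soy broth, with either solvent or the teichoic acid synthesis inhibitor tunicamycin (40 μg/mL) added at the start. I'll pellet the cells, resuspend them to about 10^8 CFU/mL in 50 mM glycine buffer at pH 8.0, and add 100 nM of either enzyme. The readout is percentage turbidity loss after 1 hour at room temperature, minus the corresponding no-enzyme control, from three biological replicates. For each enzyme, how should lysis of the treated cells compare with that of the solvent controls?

On charge alone, you would expect opposite responses. Removing anionic teichoic acids should relieve repulsion of acidic SpM23_A and weaken attraction of basic SpM23_B, and your low ionic strength buffer favours such effects. But teichoic acids also physically obstruct access to peptidoglycan, and can hold a basic protein away from its substrate. Removing them can therefore help both enzymes, while lipoteichoic acid and peptidoglycan carboxylates still provide negative charge.

The treatment will also change the substrate. Tunicamycin blocks TarO at well below 1 μg/mL, whereas 40 μg/mL is in the range where it can inhibit MraY, and hence peptidoglycan synthesis and growth. Even selective teichoic acid depletion disturbs septation and reduces cross-linking. Since these enzymes cut cross-bridges, a less cross-linked wall needs fewer cuts to fail. With the drug present throughout growth, this could readily match or outweigh the attraction that SpM23_B loses.

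Treated cells are also likely to autolyse more. Your subtraction removes their baseline loss, but not cooperation between autolysins and added enzyme. It can also hide sensitisation near the ceiling: if both samples reach 90% loss, with blanks of 10% and 30%, the treated cells misleadingly score lower, at 60% against 80%.

I would expect SpM23_A to lyse treated cells more than controls. For SpM23_B, my less certain prediction is similar or greater lysis, with a smaller gain than SpM23_A, so don't count on the decrease that charge alone predicts. Neither change could be assigned solely to charge. Titrate tunicamycin down to the lowest dose that depletes teichoic acids, roughly 0.1 to 1 μg/mL, and record initial rates and raw blanks at matched starting turbidity. A salt series and a dltA mutant, which retains the polymer but is more negatively charged, would help separate electrostatics from access and wall strength.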